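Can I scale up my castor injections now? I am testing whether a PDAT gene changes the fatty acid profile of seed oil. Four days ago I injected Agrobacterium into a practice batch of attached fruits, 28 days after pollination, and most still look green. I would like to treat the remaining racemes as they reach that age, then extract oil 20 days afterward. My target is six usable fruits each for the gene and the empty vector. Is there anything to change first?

Move the injections to about 40 days after pollination. Green fruits on day four are poor reassurance, because losses keep accumulating, and seeds treated at 20–30 days are almost all gone by a 20-day harvest. At 40 days they cope better and are making oil at their highest rate. By 50, your gene has little synthesis left to affect.

Use bacteria at an optical density of 0.2, pierce the endosperm with a 0.33 mm needle, add a second hole as a vent, and infiltrate roughly 300 µL. You should still count on 50–60% aborting.

Divide your target by both the surviving fraction and the fraction of survivors expressing. Six fruits at 40% survival means 15 injections per construct if all express, or 30 if half do. Inject controls at the same age, verify expression, and compare abortion rates as well as oil.

This timing has not been widely tested, and your cultivar may develop differently. If unsure, try 35, 40 and 45 days, wait the whole 20 days, and pick the earliest that supplies enough expressing seeds.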